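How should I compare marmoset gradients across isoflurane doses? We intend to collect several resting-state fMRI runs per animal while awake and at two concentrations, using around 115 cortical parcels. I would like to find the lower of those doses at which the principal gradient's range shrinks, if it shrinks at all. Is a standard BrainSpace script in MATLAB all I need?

Add a loop over the embedding settings, because they could change which dose you identify. In macaques with roughly 80 regions, the standard settings miss narrowing under sevoflurane. Higher density detects it at the deep level, and a cosine kernel detects it at the light level too. Alpha makes no difference to those conclusions. Whether marmosets on isoflurane behave similarly is an open question, so test alpha as well.

Choose your main analysis beforehand. Start from normalized angle, 10% density and alpha 0.5, then change one thing at a time: the kernel to cosine, density to 50% and 90%, and alpha to 0.1 and 0.9.

Express each dose's difference from waking in units of that setting's within-animal scan-to-scan standard deviation. A setting earns a place as your next experiment's primary analysis if it repeatedly gives larger, same-direction effects in runs with little movement and well-connected graphs. An extra significant dose alone does not demonstrate better sensitivity.

Run all six versions, and report the dose identified by each beside your main result.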